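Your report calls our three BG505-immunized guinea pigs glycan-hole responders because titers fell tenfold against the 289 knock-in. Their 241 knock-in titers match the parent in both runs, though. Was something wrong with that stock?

Probably not, but our report should say "289 knock-in sensitive, epitope unresolved." Antibodies on the hole's 289 side can ignore 241, but the 289 knock-in (P291S) can also block antibodies to the neighboring C3/V4 epitope.

We should test your sera against N339A, N392A and a 357 to 360 mutant. Losses across these would support C3/V4. Loss at 357 to 360 alone only indicates the C3 region, so include T465N for the overlapping C3/465 site, although it may not separate the two.

Those sera alone can't prove that the 241 site carries a glycan. The quickest check is to test the stock beside the parent with a known 241-sensitive antibody, such as rabbit 10A. If neutralization drops sharply, the stock is doing its job. If it doesn't, we should verify the plasmid and remake the virus.

I'd include the 289 knock-in and a broadly neutralizing control such as VRC01 on that plate, to exclude a generally resistant 289 stock. Only the mapping needs more serum.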